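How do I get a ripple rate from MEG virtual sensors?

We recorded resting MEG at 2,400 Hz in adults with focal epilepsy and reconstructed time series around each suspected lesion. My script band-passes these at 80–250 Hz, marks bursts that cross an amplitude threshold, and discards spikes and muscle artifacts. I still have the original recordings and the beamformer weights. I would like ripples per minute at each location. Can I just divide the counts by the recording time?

Measure their frequencies first. Short bursts spread across the spectrum, so strong 70 Hz activity can cross your threshold despite a steep filter. It is a real oscillation, so artifact rejection keeps it too.

Rebuild the virtual sensors from unfiltered data. At each burst's maximum, compute a time-frequency spectrum and locate its peak, searching from about 60 Hz to beyond 250 Hz after handling mains interference. Filtered data, or a search starting at 80 Hz, would conceal slower peaks. Count anything peaking below 80 Hz separately as gamma, and then divide by time.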